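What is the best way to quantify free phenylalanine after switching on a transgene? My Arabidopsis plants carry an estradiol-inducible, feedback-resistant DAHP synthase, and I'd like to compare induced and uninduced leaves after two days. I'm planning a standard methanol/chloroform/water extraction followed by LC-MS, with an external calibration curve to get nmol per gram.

Your phenylalanine reading will come from two sources: the leaf's own pool, and accumulated arogenate, about half of which converts during unbuffered extraction. That can inflate it sixfold, and calibration won't help. Keep samples cold, replace the water with 1% 2-amino-2-methyl-1-propanol (pH 10), and dissolve the freeze-dried upper layer in 80% methanol plus 1 mM NaOH. Conversion drops to 1–5%. Arogenate also forms phenylalanine ions after the column, so separate them and match your standard's retention time. Run a few split extracts both ways to gauge the bias, and prepare both groups with buffer and NaOH.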